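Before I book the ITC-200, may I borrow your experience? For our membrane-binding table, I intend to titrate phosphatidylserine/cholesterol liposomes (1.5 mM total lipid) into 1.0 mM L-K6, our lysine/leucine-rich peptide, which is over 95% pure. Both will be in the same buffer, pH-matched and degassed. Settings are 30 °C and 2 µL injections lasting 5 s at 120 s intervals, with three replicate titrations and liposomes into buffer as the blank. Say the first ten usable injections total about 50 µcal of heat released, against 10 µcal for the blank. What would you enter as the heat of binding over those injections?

I'd enter about −40 µcal, meaning 40 µcal released: your 50 minus the blank's 10. The blank covers injection, mixing and liposome dilution. It doesn't cover diluting the peptide, so could that matter at 1.0 mM? Each 2 µL injection dilutes the roughly 200 µL cell by only 1%. To produce 4 µcal per shot, that would need something like aggregates breaking up or a buffer mismatch. A short, highly charged peptide should be largely monomeric in buffer, and you've matched the solutions, so I'd expect very little. Report the mean and standard deviation of your three corrected totals. With 30 nmol injected, that's roughly −1.3 kcal per mole of total lipid.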